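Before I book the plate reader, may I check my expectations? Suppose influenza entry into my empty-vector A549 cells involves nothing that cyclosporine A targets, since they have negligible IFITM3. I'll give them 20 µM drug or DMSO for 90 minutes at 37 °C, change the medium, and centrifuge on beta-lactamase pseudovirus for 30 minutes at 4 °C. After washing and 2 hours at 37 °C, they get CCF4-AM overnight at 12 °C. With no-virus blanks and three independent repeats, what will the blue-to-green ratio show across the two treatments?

If I imagine getting a misleading answer despite clean blanks and consistent repeats, my first suspect is drug injury. Only intact cells retain CCF4, so losing cells could pull the signal towards background, and blanks given only DMSO wouldn't reveal that. However, 20 µM cyclosporine A for 90 minutes, followed by removal, is a brief exposure that A549 cells should tolerate. The ratio also largely cancels modest differences in cell number, so it would take substantial leakage or detachment to matter, which seems unlikely.

I also wonder about dye loading, because cyclosporine inhibits efflux pumps. But the dye arrives after medium changes and two hours of recovery, and pumping is slow at 12 °C. Any remaining difference should affect overall brightness much more than the ratio. Giving each treatment its own no-virus blank would expose either problem in the raw green signal.

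I therefore expect both treatments to give a blue-to-green ratio clearly above the blanks and about equal to each other, with drug divided by DMSO close to 1 after background correction. With negligible IFITM3 restriction to relieve and no other target in entry, fusion should be unchanged, so I would book the reader.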